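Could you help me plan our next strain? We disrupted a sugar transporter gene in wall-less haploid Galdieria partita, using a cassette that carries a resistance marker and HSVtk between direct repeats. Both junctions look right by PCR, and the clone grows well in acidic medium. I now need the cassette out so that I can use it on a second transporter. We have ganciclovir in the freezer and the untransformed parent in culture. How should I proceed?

Use your ganciclovir. The drug would be a concern in Cyanidiococcus, where it barely restrains cells expressing a CAT–HSVtk fusion and 5-fluoro-2′-deoxyuridine is needed instead. Your host is Galdieria partita, in which ganciclovir works, so the customary procedure applies.

1. Move the clone into acidic liquid medium without the antibiotic used to select it. Occasional recombination between the repeats deletes the cassette, and the cells you want will have lost their resistance along with it.

2. Set up four cultures at similar densities: the clone with and without ganciclovir, and the parent with and without ganciclovir. Use the concentration established for your strain and medium. If you have none, include a dilution series.

3. Compare each treated culture with its untreated partner. HSVtk activates the drug, so a suitable dose kills most of the transformant population while the parent survives. The untreated flasks show that both inocula were healthy.

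4. Continue incubating the treated transformant even if it looks lost. Recombinants start out rare and need time to form a visible population.

5. Isolate single clones from the regrowth, since the flask may contain several kinds of survivor.

6. Run two PCRs on each clone. Primers outside the repeats should give the shorter product predicted for excision, and primers within the cassette should give none. Include DNA from the parent and the original transformant as controls.

7. Test a portion of each candidate with the original antibiotic. Sensitivity should have returned. A cell with a mutation in HSVtk can survive ganciclovir with the cassette still in place, so survival alone is insufficient evidence.

A clone that passes both PCRs and the sensitivity test is ready for your second transporter knockout.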